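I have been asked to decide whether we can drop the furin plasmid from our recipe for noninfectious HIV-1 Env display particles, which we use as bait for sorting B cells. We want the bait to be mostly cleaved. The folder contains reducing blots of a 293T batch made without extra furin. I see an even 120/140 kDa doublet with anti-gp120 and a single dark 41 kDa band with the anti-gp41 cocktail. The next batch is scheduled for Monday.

My answer depends on what that upper band is. If it is gp160, about half our Env is uncleaved. The cocktail cannot reassure me, since strong recognition of free gp41 does not guarantee recognition of precursor, and 140 kDa is plausible for gp160. I will assume precursor provisionally, check our Env for the membrane-proximal 2F5 epitope, and blot with 2 µg/ml 2F5, running gp160 and Env-free controls. Even slight specific upper-band staining would support my assumption, especially if a 90 kDa species remains after full PNGase F digestion. Until then, furin stays in.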